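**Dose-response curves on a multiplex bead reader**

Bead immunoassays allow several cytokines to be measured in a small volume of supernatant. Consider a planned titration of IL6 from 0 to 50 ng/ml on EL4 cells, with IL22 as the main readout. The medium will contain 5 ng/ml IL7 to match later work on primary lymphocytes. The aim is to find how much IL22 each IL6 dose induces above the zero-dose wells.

Run the titration twice, once with IL7 and once without, and give each curve its own zero. IL7 raises the IL22 that EL4 cells secrete at 10 ng/ml IL6, yet induces none when IL6 is absent. The zero-dose well thus misses a contribution present further along the curve, whichever instrument reads the supernatant.

Wash the cells and divide them between plain medium and medium with 5 ng/ml IL7. Include 0, 10 and 50 ng/ml IL6 in both series. The top dose serves as the positive control, and the IL7-free cells should respond to it and remain healthy.

Harvest at 24 and 48 hours, counting viable cells each time. Convert bead fluorescence to concentration with an IL22 standard curve, because a nonlinear signal can make additive effects appear synergistic. Confirm the 0 and 10 ng/ml samples by calibrated ELISA. Express IL22 per viable cell, subtract the matching zero and compare the two increments at each dose.

Repeat this in the primary lymphocytes, at their maintenance IL7 dose and with a suitable positive control, since it is uncertain whether the enhancement reaches beyond EL4. If cells maintained in IL7 show an interaction, first try washing it out and restoring it to one series in subsequent experiments.

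Is washout sure to work? No. Neither its effectiveness nor its toll on viability has been settled. Live counts and the positive controls will show whether the washed cells remain fit to respond, though they cannot prove that all influence of earlier IL7 has gone.

For cells that decline without IL7, retain it and label the curve as conditional on IL7. For healthy cells with matching increments, use constant IL7 and per-cell subtraction at the doses checked. Wherever IL7 enlarges the increment, report two curves.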